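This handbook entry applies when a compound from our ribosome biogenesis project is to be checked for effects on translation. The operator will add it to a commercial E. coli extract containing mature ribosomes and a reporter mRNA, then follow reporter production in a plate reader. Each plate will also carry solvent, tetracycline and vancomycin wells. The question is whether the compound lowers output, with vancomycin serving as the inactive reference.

Use vancomycin as planned. The caution attached to this drug concerns ribosome profiles from treated cells. E. coli grown with it in LB at 15°C for about one untreated doubling yields a particle near 40S, where true 50S precursors also run. Evidence is confined to one condition, and the particle has not been identified. Here the drug goes into an extract with finished ribosomes, and the readout is protein output. Vancomycin spares cell-free translation, so the standard procedure holds.

1. Prepare one master mix for the plate. Extracts vary in activity, and a shared mix keeps that variation out of the comparison.
2. Dispense compound, tetracycline, vancomycin and solvent into replicate wells. Keep the final solvent concentration equal, because solvent itself can affect output.
3. Include wells without mRNA, since these supply the background to subtract.
4. Start the reactions together and compare them while the solvent signal is still rising steadily. A plateau can hide partial inhibition.
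5. Divide each background-corrected signal by the corrected solvent signal, which puts all treatments on one scale.
6. Confirm that tetracycline suppresses output and that vancomycin resembles solvent. This shows that the plate can tell an inhibitor from an inactive drug.
7. Report the result as an effect on cell-free translation only, because the plate does not measure assembly. A claim of direct assembly inhibition also requires intact bulk translation and ribosomal protein synthesis, gradients with time-matched controls, and the composition and washout fate of any particle.

When the controls behave as described in step 6, accept the plate and record the compound's result. No additional negative control is needed.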